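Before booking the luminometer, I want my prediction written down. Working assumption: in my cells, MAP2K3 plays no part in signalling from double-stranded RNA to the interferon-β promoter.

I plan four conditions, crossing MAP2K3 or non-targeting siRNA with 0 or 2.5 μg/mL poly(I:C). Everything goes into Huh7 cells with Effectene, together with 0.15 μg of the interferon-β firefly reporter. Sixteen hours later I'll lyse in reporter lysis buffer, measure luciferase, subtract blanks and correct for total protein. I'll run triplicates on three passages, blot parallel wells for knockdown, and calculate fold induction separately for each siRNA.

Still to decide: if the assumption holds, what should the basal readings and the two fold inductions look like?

Transfected poly(I:C) should be sensed mainly by RIG-I and MDA5, which activate the promoter through MAVS, IRF3 and NF-κB. If MAP2K3 contributes nothing, this route will work equally well with either siRNA, whatever depth of knockdown the blot shows at sixteen hours.

Could Huh7, as a cancer line, be so sensitive to MAP2K3 silencing that the readings shift anyway? Sixteen hours leaves little time for a growth difference, and the protein correction absorbs modest cell loss. Any general change in reporter expression would affect stimulated and unstimulated wells alike, cancelling in each siRNA's own ratio. To move that ratio, silencing would have to alter the poly(I:C) response itself, which my assumption excludes for these very cells.

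My prediction is that basal readings will be low and similar for both siRNAs. Poly(I:C) should raise both by the same factor, possibly a modest one in Huh7. The two fold inductions should match within replicate scatter, giving a ratio near 1 across the three passages.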